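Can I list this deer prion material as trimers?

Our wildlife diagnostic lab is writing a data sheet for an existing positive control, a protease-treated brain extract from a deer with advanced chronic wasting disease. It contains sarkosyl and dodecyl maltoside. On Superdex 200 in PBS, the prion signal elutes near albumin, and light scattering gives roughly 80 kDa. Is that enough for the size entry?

Such peaks probably arise when large particles stick to the column until trailing micelles free them. The micelles can also supply the scattering. Late-disease resistant particles mostly span hundreds of kilodaltons to megadaltons, whereas early-infection or freshly amplified material can be mainly small oligomers.

The adsorption evidence comes from rodents, and labs disagree, so test your deer extract. Run the load and peak on velocity gradients, one containing detergent, alongside monomer and size standards. Trimers should remain near the top. If yours sediment faster, list that size bound instead.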